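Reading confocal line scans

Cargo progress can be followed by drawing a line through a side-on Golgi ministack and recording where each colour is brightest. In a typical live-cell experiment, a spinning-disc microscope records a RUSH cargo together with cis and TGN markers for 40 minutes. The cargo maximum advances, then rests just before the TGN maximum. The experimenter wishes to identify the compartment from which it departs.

Optical blur can merge incoming cis cargo and accumulated TGN cargo into one intermediate peak, so line scans mislead much as centres of mass do. Before proposing bypass, record for at least an hour, until the ER empties, and look for convergence with the TGN marker. Resolve the earlier distribution by immunogold electron microscopy. Then test whether a soluble furin-site reporter emerges cleaved while staying mostly intact inside cells. Agreement among all three indicates TGN passage. Findings are not uniform across laboratories, so test this in your own system.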